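Adding an inhibitor to cultured blood stem cells is meant to reveal whether they need its target. Yet drugs that lower interferon signalling can curb expansion in polyvinyl alcohol medium and appear inert in albumin medium. Inflammatory cytokines there possibly replace the signal, although albumin may simply bind the drugs.

Similarly, certain adjuvants stall cultured T cells by inducing both nitric oxide and prostaglandin E2. Blocking nitric oxide hardly restores division, because the prostaglandin goes on restraining the cells, and so a real suppressor looks irrelevant. Wherever a substitute maintains the outcome, a loss is underestimated.

**Worked case**

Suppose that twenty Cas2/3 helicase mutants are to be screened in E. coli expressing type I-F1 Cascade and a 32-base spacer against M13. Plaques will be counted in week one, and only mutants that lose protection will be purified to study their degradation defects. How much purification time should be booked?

The schedule rests on an endpoint with two possible sources. Cas2/3 corresponds to nitric oxide, and Cascade binding to the prostaglandin. Since Cascade alone can suppress M13, dead mutants may protect fully, leaving nothing on the purification list.

Book time only after a different screen. Transform each strain with a multicopy plasmid containing the protospacer and PAM, and separately with a non-target plasmid, in three or more independent experiments. Calculate non-target over target colonies per microgram. Cascade has a partial effect even here, so include a Cascade-only baseline alongside wild type, and purify the mutants that fall towards that baseline.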